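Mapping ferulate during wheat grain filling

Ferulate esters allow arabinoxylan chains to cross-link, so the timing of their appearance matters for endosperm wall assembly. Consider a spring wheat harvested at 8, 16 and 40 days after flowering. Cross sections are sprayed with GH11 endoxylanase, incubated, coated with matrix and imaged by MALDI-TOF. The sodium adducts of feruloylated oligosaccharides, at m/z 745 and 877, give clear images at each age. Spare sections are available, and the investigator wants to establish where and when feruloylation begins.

Digest young sections with acetylxylan esterase as well as xylanase, and preferably treat every age alike. A CE6 esterase is suitable, provided it leaves a feruloylated standard intact. Alkali is no substitute, because it also removes ferulate.

The reason is that young arabinoxylan is heavily acetylated. Xylanase alone releases acetylated oligomers at m/z 743 and 875, whose M+2 isotopes fall about 0.01 Da from the feruloylated ions. Separating them takes a resolving power near 70,000. Each isotope has roughly a tenth of its parent's intensity, while feruloylated signal can be under a hundredth of nonferuloylated signal. The day 8 image may therefore mainly depict acetylation, which can flatten or reverse the developmental trend.

Spray desalted enzymes, starting with 5 U/mL xylanase at 0.3 µL/mm², and incubate for three hours at 40 °C in saturated humidity. Raise the esterase dose on the youngest tissue until the ladders of peaks spaced 42 Da apart disappear. Accept a map once 743 and 875 are gone and 745 and 877 persist, then compare ages by their feruloylated-to-nonferuloylated signal ratios.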